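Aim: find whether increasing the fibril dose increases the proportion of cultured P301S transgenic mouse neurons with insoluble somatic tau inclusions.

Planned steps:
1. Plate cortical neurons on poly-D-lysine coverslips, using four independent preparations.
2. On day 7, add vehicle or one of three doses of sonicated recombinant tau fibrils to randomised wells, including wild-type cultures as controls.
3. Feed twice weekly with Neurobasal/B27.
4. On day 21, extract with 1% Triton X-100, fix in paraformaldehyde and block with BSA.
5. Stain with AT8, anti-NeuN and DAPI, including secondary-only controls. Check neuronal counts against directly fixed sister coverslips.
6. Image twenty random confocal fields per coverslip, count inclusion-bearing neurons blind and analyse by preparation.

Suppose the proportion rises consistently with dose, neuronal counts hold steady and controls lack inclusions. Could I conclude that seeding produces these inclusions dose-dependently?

We are adding aggregated tau and then looking for aggregated tau, so the first question is whether we could be counting the inoculum. Fibrils stick to neurons, resist detergent and would naturally increase with dose. However, AT8 recognises phosphorylated tau, and ordinary recombinant fibrils lack those phosphates. Some internalised material might become phosphorylated, but the fibril-treated wild-type cultures should show that too, and we are supposing they have no inclusions.

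Next comes the extraction. Detergent readily clears soluble protein from flat, firmly attached cell lines, but primary neurons are fragile and contain stable microtubules that can retain tau. These neurons also overexpress mutant tau, some of which is AT8-positive without being aggregated. If incomplete extraction were enough to create apparent inclusions, though, we would see them in the vehicle-treated transgenic cultures. Their absence argues strongly against that explanation.

Extraction before fixation could also detach neurons or wash out some NeuN, shrinking our denominator. That would be serious if it varied with dose, as would fibril toxicity that selectively removed unaffected cells. The directly fixed sister coverslips test for losses during extraction, while steady counts across doses argue against substantial death. NeuN and DAPI, together with confocal sectioning, also help us distinguish somatic inclusions from labelled neurites passing over a cell body.

Finally, we should match the claim to the measurement. Resistance to 1% Triton is a reasonable working definition of insolubility. It does not establish a particular filament structure, but we are not claiming one. Over fourteen days, some inclusions might arise through spread between neurons, yet those would still trace back to the seeds we added.

I would go ahead as planned and, given those results, conclude that seeding increases the proportion of neurons with Triton-insoluble somatic tau inclusions in a dose-dependent way over the tested range. I am fairly confident in that reading, because the existing controls leave little risk that inoculum, residual soluble tau or cell loss explains it.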